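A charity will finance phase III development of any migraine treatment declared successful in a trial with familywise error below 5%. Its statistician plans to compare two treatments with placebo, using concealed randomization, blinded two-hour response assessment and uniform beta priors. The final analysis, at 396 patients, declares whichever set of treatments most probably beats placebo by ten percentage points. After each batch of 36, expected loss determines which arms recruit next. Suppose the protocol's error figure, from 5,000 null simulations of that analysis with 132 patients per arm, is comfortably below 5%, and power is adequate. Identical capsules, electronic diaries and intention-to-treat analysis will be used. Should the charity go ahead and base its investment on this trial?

Consider how patients actually reach each arm. After the first batch, their allocation depends on how earlier patients responded, so the final arm sizes are themselves products of the data. The simulations instead give every arm 132 patients regardless of outcome. They reproduce the final analysis, but not the trial that feeds it.

That difference can matter. If placebo patients do unusually badly early on and recruitment then shifts elsewhere, their low response rate has less opportunity to correct itself, flattering both treatments at once. A smaller arm also gives a noisier estimate, making a chance ten-point gap easier to obtain. Expected-loss allocation might instead recruit where uncertainty is greatest and keep error low, but fixed-allocation simulations cannot tell you which happens. Nor does Bayesian analysis remove the problem, because a valid posterior does not guarantee the repeated-trial error rate your charity requires.

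Several other concerns carry little weight. Five thousand simulations give a standard error of roughly 0.3 percentage points near 5%, which is adequate for a comfortable margin. Uniform priors have little influence once arms are reasonably large. Concealment, identical capsules and blinded assessment address the strong expectation effects in migraine, and a two-hour outcome should be available in time for each allocation decision. None of these safeguards, however, accounts for adaptive recruitment.

I would not yet commit the investment on this error figure. Ask the statistician to simulate the complete procedure, including every batch of 36, the expected-loss allocation and the final declaration, across plausible placebo rates and with either one or both treatments ineffective. If familywise error stays below 5% and power remains adequate, go ahead; otherwise, tighten the success rule before recruitment. I am confident that the present figure does not establish your condition, though the actual design may still turn out to meet it.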